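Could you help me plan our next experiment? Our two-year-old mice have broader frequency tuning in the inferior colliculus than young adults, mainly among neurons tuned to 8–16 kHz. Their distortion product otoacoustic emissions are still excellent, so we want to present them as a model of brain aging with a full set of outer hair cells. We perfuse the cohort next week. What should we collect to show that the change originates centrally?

Collect the cochleae along with the brains. Despite excellent emissions, old mice can lack roughly half to three quarters of their outer hair cells at the corresponding place. Loss can begin apically, putting your frequencies particularly in doubt. Evidence across strains is thin, so check yours.

Count cells in whole mounts labeled with phalloidin and myosin VI, from apex to base, including the 8–16 kHz region. Calculate percent survival as 100 × old density / mean young density, matching strain and location. If cells are missing, altered cochlear input remains a competing explanation for the broader tuning.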